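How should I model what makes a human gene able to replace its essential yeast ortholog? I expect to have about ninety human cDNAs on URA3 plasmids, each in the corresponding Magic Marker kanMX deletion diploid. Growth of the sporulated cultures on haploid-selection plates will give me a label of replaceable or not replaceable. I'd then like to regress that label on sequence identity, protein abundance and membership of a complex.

Verify the "not replaceable" labels first, using tetrads from ordinary heterozygotes. Magic Marker plates can miss about a third of actual rescues, including partial ones and those by yeast's own genes, and any such misses here would mislabel your data. Findings vary among labs, so plate and dissect a few negatives side by side, with empty-vector and native-gene controls. Unless the calls match and native controls succeed, dissect all your negatives. Accept small or third spores whenever G418 resistance confirms the deletion and failure on 5-FOA confirms plasmid dependence. Then fit a logistic regression to the corrected labels.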